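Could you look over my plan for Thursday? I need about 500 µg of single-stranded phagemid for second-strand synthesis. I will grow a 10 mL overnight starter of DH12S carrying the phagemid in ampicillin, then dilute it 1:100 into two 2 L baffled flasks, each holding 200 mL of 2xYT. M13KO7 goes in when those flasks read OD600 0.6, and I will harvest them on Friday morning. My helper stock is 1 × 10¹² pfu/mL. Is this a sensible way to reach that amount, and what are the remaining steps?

The usual way to scale up is to dilute a small culture into a large one, and it can fail if the small culture is already infected. With DH12S and M13KO7, yield follows the number of cells initially infected, so infecting a thin culture gives several-fold less, and diluting afterward can leave nothing. Your starter is diluted before it meets the helper, and infection happens at the right density in the final volume. Go ahead as planned.

1. Grow both flasks with ampicillin at 37 °C and 225 rpm to OD600 0.6.
2. Add helper at a multiplicity of infection (MOI) of 3–5. The pfu needed equals MOI × OD600 × 8 × 10⁸ × mL, so MOI 4 takes about 0.38 mL of your stock per flask. More adds nothing.
3. Leave the flasks still for 30 minutes, then shake for 90 minutes.
4. Add kanamycin to 75 µg/mL and shake overnight.
5. Check production before purifying, since results differ between labs. Digest the particles from 1 mL in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K for an hour at 42 °C. On a 0.7% agarose gel, look for a strong phagemid band, perhaps with faint helper above it.
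6. Clear and filter the supernatant. Add 0.2 volumes of 30% PEG-8000 in 3 M NaCl, hold at 4 °C for at least an hour, and pellet the particles.
7. Lyse them in 2% SDS at 70 °C for 20 minutes, add plasmid-kit neutralization buffer, and clarify.
8. Purify by anion exchange, using one high-capacity midi column per flask after checking its rating. Silica or phenol-chloroform alone can leave a poor template for second-strand synthesis.

A good flask can give over 300 µg with A260/A280 near 1.8, so two should cover your needs.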